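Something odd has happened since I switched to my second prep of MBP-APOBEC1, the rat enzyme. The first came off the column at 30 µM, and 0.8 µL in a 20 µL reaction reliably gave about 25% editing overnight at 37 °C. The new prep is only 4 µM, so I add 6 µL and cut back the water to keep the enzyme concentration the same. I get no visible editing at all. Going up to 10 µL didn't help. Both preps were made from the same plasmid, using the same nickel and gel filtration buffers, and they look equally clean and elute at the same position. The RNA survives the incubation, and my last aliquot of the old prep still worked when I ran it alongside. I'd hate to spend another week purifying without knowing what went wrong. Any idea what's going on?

My bet is salt carried in with the enzyme. Gel filtration buffer has gone from 4% of your reaction to 30%, or 50% at 10 µL. If it contains 300 mM NaCl, for example, you now add 90 to 150 mM instead of 12 mM. Purified rat APOBEC1 can look dead by Sanger at just 75 mM, so adding more of the dilute prep would only make things worse.

That sensitivity may not hold for every construct, so check by running 0.8 µL of old prep with and without 5.2 µL of gel filtration buffer. If the buffer kills editing, you have your answer. If the old prep is gone, compare the new one before and after desalting.

Aim for about 20 mM final NaCl, counting every component. Omitting any salt from your reaction buffer is quickest, but is unlikely to be enough if the enzyme alone brings in 90 mM. In that case, concentrate the new prep to about 30 µM, or spin-desalt a portion into low-salt reaction buffer just before use. Try a small amount first, then spin and remeasure it, since it may aggregate. Keep the main stock in its usual buffer.

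If the added buffer is harmless, the new prep probably contains less active enzyme than you think. Compare band intensities and check A260/A280, since a ratio well above 0.6 suggests bound nucleic acid, which inflates your concentration estimate and can inhibit editing. Only then would I repurify, with nuclease treatment, a 1 M NaCl wash on the nickel column and fresh reducing agent.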